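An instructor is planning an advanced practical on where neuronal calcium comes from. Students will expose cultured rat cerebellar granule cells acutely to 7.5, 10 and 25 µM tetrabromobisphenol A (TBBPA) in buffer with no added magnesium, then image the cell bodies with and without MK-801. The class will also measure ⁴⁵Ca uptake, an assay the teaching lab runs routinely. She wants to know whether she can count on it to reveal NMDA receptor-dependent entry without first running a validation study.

**1. Can she rely on uptake without validating the approach herself?**

Yes. These are the very cells, compound and buffer in which it is known to work. At 7.5–10 µM, MK-801 leaves the somatic rise unchanged, yet uptake reveals substantial NMDA receptor-dependent influx. With imaging alone, students would recognize the receptor's role only at 25 µM.

**2. What should each bench do?**

Students should pretreat wells of four million cells for five minutes with or without 0.5 µM MK-801, then add 1 µCi ⁴⁵CaCl₂ with TBBPA or vehicle. After ten minutes, they rinse with ice-cold calcium-free medium containing 2 mM EGTA, lyse in 0.5 M NaOH, and count by scintillation.

**3. How should they interpret the counts?**

They should compare TBBPA minus vehicle against TBBPA with MK-801 minus MK-801 alone. The blocker roughly halves resting uptake, so subtracting vehicle from both would exaggerate its effect. Where MK-801 lowers evoked uptake but spares the somatic rise, they should conclude that imaging missed NMDA receptor-dependent entry.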